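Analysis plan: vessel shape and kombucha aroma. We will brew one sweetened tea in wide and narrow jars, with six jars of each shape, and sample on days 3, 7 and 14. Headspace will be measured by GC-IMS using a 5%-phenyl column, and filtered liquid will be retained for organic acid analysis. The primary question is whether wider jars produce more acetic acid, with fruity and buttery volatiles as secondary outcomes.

Agreement with a standard in retention and drift time does not guarantee identity. For kefir, one setup can fail to register acetic acid at hundreds of mg/L while ethyl acetate and diacetyl mimic three of its signals. Such an error would confuse our primary and secondary outcomes. Because performance differs between laboratories sharing this column phase, and kombucha is another matrix, assignments will be checked locally.

Each compound will be run as its own standard, and all filtrates will be assayed. Candidate signals missing from similar brews with equal or higher acid will be tentatively renamed only where an in-house aroma standard matches. One brew will be measured before and after doubling its acetic acid, holding pH constant, and unresponsive signals will be excluded as acid measures.

Diacetyl overlap will prompt drift tube heating to approximately 120 °C, within hardware limits, with all three standards repeated to confirm separation. For any unresolved overlap, we will try a polar column.

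Signals that separate and respond will be matched normally. Failing that, the filtrate assay will supply the primary outcome.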